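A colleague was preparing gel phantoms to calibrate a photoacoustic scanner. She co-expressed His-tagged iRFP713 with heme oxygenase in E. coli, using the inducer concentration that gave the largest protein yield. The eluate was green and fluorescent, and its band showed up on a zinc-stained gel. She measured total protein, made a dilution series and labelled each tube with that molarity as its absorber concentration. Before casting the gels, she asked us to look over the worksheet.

A biliverdin-binding protein purifies as a mixture of loaded and empty chains, in proportions that can depend heavily on expression level. Strong induction probably makes chains faster than the cells make biliverdin, even with heme oxygenase present. Her highest-yielding culture could therefore be mostly empty protein, and her labels could overstate the absorber severalfold. Colour, fluorescence and zinc staining establish only that some chains are loaded. Substituting a published number of chromophores per dimer would not help, because loading varies with the preparation.

We recommended the following work.

1. Repeat the expression at the original inducer concentration and at a tenfold lower one, and purify both alike. This is the change most likely to matter.
2. Run denaturing intact-protein LC-MS on each. Covalently attached biliverdin stays on, placing the loaded (holo) chain about 583 Da above the empty (apo) chain. Sum spectra over the elution of both before deconvoluting.
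3. Calculate f = holo/(apo + holo) from the intensities, assuming similar ionization. The attached chromophore concentration is f times the chain concentration, and a dimer averages 2f chromophores.
4. Select the culture condition on f as well as yield.
5. If more loading is needed, give the weakly induced material a tenfold molar excess of biliverdin. A starting recipe is 40 µM protein and 400 µM biliverdin in PBS with 10% fetal bovine serum, shaken for 24 hours at 37 °C. Remove serum and free pigment on nickel resin.
6. Measure again. The apo peak should fall, while chromophore absorbance per unit of total protein should rise.

We added that this guidance comes from limited experience with smURFP, so her own titration must decide the conditions for iRFP713. It is also not established that added biliverdin can saturate a poorly loaded batch, which is another reason to regrow first.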